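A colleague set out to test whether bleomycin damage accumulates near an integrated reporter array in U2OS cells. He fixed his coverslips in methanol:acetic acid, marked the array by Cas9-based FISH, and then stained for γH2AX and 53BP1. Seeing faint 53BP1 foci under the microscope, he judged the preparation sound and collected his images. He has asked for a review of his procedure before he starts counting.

These images cannot support γH2AX counts. Acid fixation removes much of the histone, while 53BP1 can remain visible and hide the loss. He should repeat the experiment with cold methanol fixation, both antibody layers, methanol:acetic acid and FISH, in that order. Acid spares staining that is already complete, so no protective crosslinker is needed. He can expect roughly unchanged focus numbers, possibly with poorer contrast and lower colocalization. Laboratories disagree about how reliably this holds, so he should verify it against methanol-only coverslips across a dose series.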